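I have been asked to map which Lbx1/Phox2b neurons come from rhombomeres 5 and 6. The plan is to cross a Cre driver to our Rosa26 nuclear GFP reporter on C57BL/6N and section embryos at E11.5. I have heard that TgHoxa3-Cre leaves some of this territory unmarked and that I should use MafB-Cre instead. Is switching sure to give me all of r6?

Yes. With this background, reporter and stage, MafB-Cre recombines all of r6 and TgHoxa3-Cre does not. The gap matters for my cells, because TgHoxa3-Cre leaves the entire Lbx1/Phox2b group beside the nucleus ambiguus unlabeled. I could wrongly cross r5/r6 off as their source.

I will mate each driver separately to the reporter, stain E11.5 sections for Lbx1 and Phox2b, and locate the r6/r7 boundary with Hoxb4. For each embryo, I will divide the number of GFP-positive Lbx1/Phox2b cells by the total number of Lbx1/Phox2b cells.

Full coverage still leaves me some interpreting to do. Caudal r6 is the likeliest birthplace of the neurons that only MafB-Cre marks, though recombination just past the boundary or Cre switching on later could also label them. I need to eliminate both before writing that address on the map.

I will make MafB-Cre my main driver and exclude r5/r6 only for neurons that stay unlabeled in animals with verified full coverage.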